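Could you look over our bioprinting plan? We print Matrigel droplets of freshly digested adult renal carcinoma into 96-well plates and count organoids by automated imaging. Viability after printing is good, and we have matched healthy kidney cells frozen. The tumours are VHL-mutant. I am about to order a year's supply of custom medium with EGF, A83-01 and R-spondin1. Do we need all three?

You probably need only EGF of those three. Your droplets will include normal kidney cells, which A83-01 and R-spondin1 encourage, whereas the carcinoma usually grows without them. VHL status is no reason to cut EGF, since most such tumours remain dependent on it.

Before ordering, print several tumours and their healthy counterparts at equal density. Withhold each supplement in turn, and express two-week counts as a fraction of each sample's fully supplemented wells. Exclude whatever only the healthy cells miss, then confirm over several passages that the tumours tolerate the combined omissions.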